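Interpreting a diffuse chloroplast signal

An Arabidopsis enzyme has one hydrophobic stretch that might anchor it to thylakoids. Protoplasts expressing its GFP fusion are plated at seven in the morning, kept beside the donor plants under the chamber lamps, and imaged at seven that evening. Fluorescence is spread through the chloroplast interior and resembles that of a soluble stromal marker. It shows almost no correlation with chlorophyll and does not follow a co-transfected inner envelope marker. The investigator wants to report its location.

These cells spent twelve hours illuminated during their donors' day. A stromal signal can mislead after dark incubation, when chloroplasts still import a protein but may fail to pass it to the thylakoids. That cause is absent here, so the ordinary reading applies.

Summarize the fusion's correlations with chlorophyll and the envelope marker across roughly 16 cells. Low values for both, together with a pattern matching the soluble marker, support a stromal location. Report the fusion as stromal under these conditions. No further light treatment is needed.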